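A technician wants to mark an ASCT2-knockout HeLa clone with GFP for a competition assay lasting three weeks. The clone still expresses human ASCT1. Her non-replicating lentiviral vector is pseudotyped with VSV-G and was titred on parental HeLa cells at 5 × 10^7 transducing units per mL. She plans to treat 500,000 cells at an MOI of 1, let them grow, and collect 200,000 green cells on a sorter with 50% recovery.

Question 1. When would losing ASCT2 make a parental titre misleading?

It would mislead if the envelope relied on ASCT2, as BaEV does. Human ASCT1 is a reported alternative for BaEV and supports strong fusion, but vector entry through it can be a thousandfold poorer or worse. One would then have to measure transduction on the clone or change envelope, since a small dose increase would not help.

Question 2. Does that concern apply to her experiment?

It does not. Her vector carries VSV-G, which enters through the LDL receptor family and needs neither transporter. She can use the parental titre in the normal way.

Question 3. How much vector does she need, and how many cells should she sort?

She needs 500,000 transducing units, which is 10 µL of stock. The expected positive fraction is 1 − exp(−1), or about 0.63. She should therefore sort 200,000/(0.63 × 0.5), or roughly 635,000 cells. Bringing a million gives a sensible margin, and untreated cells will set her gate.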